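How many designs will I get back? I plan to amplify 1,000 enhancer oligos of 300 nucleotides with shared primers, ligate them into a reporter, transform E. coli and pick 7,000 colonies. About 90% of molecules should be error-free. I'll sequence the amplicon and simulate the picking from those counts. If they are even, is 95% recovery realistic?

Best answer: Synthesis errors are the usual fear, but with 90% perfect molecules and seven picks per design they cost little.

Look instead at the step between your counts and your colonies. Processing a mixture can shortchange some sequences, and deeper sampling just revisits the favoured ones. An early nCounter panel, for unknown reasons, can miss miR-124 in neurons where it is the commonest microRNA. Your equivalent step is cloning, so your forecast is likely to run high.

Ligation, transformation and plating can severely skew even balanced, equal-length pools, and the cause is unresolved. On thin evidence, amplicon simulations can overshoot by roughly 10 to 45 percentage points. Allow for only half until you have measured.

Scrape plates with far more than 7,000 colonies, sequence the plasmids with minimal amplification, and forecast from those frequencies. Pick from saved plates of that transformation. Remake depleted designs as a smaller pool, because even tripling the picks may add very few.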